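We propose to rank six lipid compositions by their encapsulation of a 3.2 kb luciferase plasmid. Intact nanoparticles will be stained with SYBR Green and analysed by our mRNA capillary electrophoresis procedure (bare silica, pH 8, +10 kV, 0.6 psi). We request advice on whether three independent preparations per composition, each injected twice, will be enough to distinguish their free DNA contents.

The replicate number can't be judged yet, because the proposal takes one peak to represent one component of a mixture. When two components emerge together, repetition merely gives a more precise value for their sum. An antibody fragment purified from bovine plasma, for instance, can give a tidy size-exclusion peak that also holds similarly sized bovine light chains.

Here the extra material is the stained nanoparticle itself. Your procedure resolves free mRNA, but free plasmid co-migrates with the particles. The integrated peak would overstate free DNA, and since particle brightness varies with formulation, even the ranking could be wrong.

Please replace the separation before fixing the design. Use a dynamic neutral coating to suppress electroosmotic flow, and run at −10 kV with 0.6 psi forward pressure, so that free DNA arrives well before the particles. Verify that a plasmid spike enlarges the early peak proportionally. Measure free DNA in intact aliquots and total DNA in propanol-disrupted ones, each against matrix-matched standards. Then run three pilot preparations this way, and use their scatter to choose the number of replicates.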